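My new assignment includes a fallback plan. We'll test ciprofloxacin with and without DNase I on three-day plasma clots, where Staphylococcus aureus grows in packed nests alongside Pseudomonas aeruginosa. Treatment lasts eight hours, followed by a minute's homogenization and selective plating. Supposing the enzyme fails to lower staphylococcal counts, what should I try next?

Before raising the dose, I notice that I'd be dissolving a glue and then counting pieces. Piece counts reflect attachment as well as abundance. That's why a biguanide sanitizer can look too good against bacterial viruses: it sticks infectious particles together, and each mass registers once.

DNase probably unsticks staphylococcal nests that resist the homogenizer. Fewer survivors could then make just as many colonies, and more enzyme might deepen the illusion of failure.

So flat or rising counts won't tell me it's ineffective. I'll repeat with vehicle and enzyme-only arms, watching for an enzyme-driven rise, and compare aggregates in the plated suspensions. If they differ, I'll wash out the ciprofloxacin and briefly digest half of every sample, checking for a count plateau, matching particle sizes and no harm to dispersed cells. Until then, I'll report only the recoverable counts, noting that disaggregation could have masked killing.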